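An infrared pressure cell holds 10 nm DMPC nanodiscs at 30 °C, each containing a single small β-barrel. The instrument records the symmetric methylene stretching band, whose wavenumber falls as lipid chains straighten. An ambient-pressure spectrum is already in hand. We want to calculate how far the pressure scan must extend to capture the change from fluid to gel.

Compression favors tightly packed chains, so protein-free lipid gels at P ≈ s(T − Tm). Taking s ≈ 60 bar/°C and Tm ≈ 25 °C gives 300 bar.

Here, however, the band averages over only about four lipid shells surrounding a barrel. Simulations suggest that two stay disordered while the others order late. Effectively, Tm drops roughly 10 °C, giving P ≈ s(T − Tm) + 600 bar, or about 900 bar.

Therefore, scan to around 1400 bar. Because the added term depends on the protein, measure both empty and loaded discs, and assign phases from the loaded inflection.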